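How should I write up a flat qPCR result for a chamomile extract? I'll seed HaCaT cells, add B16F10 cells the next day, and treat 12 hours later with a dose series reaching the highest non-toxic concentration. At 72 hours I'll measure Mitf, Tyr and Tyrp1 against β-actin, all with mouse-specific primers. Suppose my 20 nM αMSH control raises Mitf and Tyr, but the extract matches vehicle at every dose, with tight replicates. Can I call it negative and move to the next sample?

Yes, you could report it as negative in this assay.

The time to distrust a flat result is when B16F10 cells have been grown by themselves and given only the extract. In that setting, a melanogenic extract can leave these transcripts unchanged despite a good positive control, and the response can appear once keratinocytes or a little αMSH are supplied. Your cells will already be growing with HaCaT keratinocytes. Either addition is sufficient, so there is no reason to add a low-αMSH arm.

The rest of your design supports the ordinary reading. Mitf and Tyr may respond only at the top dose in co-culture, and your series reaches the non-toxic limit. Your primers keep human RNA out of both the target and reference measurements. A rise in Mitf and Tyr is also the right criterion for the positive control.

Calculate 2^(−ΔΔCt) against the vehicle-treated co-culture. If the values are as you suppose, write that the extract did not raise Mitf, Tyr or Tyrp1 mRNA at 72 hours in co-culture over the tested range, and go on to your next sample.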